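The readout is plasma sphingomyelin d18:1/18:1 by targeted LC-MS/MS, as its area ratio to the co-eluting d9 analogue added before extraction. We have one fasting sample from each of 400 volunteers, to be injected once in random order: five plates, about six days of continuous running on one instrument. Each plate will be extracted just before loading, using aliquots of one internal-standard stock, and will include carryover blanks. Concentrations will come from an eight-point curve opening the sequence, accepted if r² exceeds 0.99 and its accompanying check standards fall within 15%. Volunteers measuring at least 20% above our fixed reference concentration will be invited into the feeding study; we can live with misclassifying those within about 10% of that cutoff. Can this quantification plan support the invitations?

The measured quantity is a ratio of ion signals in two mass channels. Converting it to concentration requires that a given amount of analyte produce the same ratio on day six as it did in the opening curve.

Extraction losses, injection volume and ion suppression act almost equally on the analyte and its co-eluting d9 analogue, so they largely cancel. One stock removes differences between standard preparations, extraction just before loading limits extract ageing, and the blanks reveal carryover.

The two compounds are, however, selected at different masses. Drift in mass calibration or resolution can change transmission in one channel more than in the other, and changing detector response can affect large and small signals unequally. The internal standard cannot cancel these effects, nor an error in its own addition to one plate. Each would read as a change in plasma sphingomyelin.

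Such a shift may not occur, but nothing stated limits it to 10% over six days. The r² and check standards describe only the opening hours, and blanks contain no analyte to track. Random order would protect a comparison between groups, but here each person's single result meets a fixed threshold, so it only randomises who receives the error. Plate medians could reveal a large shift, though with sampling noise and no independent value for correcting it.

For scale, the cutoff is 1.20 times the reference, and errors are tolerable between about 1.08 and 1.32. A 15% upward shift would invite someone at 1.05, while a 15% downward shift would exclude someone at 1.40. The opening acceptance limit already permits a bias of that size.

The plan therefore cannot support the invitations on the opening curve alone. It should proceed with calibrators extracted and run on every plate, and with a plasma pool of assigned concentration near the cutoff injected every ten or so samples. Invitations should come from stretches where the bracketing pools fall within about 5% of that value, with other stretches recalibrated and reinjected.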